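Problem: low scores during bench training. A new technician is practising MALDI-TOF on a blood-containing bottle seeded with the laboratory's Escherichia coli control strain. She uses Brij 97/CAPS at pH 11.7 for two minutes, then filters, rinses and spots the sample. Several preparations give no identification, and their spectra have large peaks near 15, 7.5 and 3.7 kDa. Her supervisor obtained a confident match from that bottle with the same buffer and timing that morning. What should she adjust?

She should wash more thoroughly and keep the standard chemistry.

A different preparation is needed when the target does not withstand the buffer. Cutibacterium acnes and, frequently, Neisseria meningitidis can go unidentified for this reason, with lysis and subsequent loss at the filter given as the cause. Tolerance has to be established for the species, since it cannot be read from the cell wall. In this case it already has been. The organism is E. coli, which normally performs well, and this very bottle identified after identical exposure. The three peaks are characteristic of haemoglobin left behind by inadequate rinsing.

Repeat the usual procedure as follows.

1. Combine 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7.
2. Pipette up and down twenty times.
3. Let the mixture stand for two minutes at room temperature, without extending the time.
4. Filter it and wash three times, allowing each wash to drain fully. This is the step most likely to cure the fault, because residual blood protein can overwhelm the bacterial signal.
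5. Transfer the retained material to two target positions, and look at each to confirm that a deposit is present.
6. Cover each with 0.5 µL of formic acid and allow it to dry.
7. Add 1 µL of matrix, dry again and acquire the spectra.
8. Confirm that the haemoglobin peaks have receded and that E. coli meets the usual score threshold.

If the blood peaks persist, have the supervisor watch the washes. If they vanish but the whole spectrum is faint, practise moving biomass from membrane to target. Neither finding calls for a buffer-versus-saline experiment here.

Success with this recipe varies among laboratories and rests on modest evidence. Once she moves to patient bottles, she should retain every subculture and check agreement for each species as part of normal quality control.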